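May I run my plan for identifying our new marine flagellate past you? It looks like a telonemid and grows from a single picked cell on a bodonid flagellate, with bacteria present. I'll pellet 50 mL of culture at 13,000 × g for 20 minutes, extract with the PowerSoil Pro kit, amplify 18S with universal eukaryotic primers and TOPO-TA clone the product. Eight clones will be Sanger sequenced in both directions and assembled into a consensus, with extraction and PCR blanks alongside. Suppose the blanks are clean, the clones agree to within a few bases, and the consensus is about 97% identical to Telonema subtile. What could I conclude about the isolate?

Let's follow a cell into the tube. It is swimming and eating bodonids, then spends twenty minutes being pelleted hard before bead beating. A delicate flagellate may stop swimming or rupture during that spin, and we could lose some DNA with the supernatant. But its 18S sequence does not change with stress, and we need only a little template. Damage could cost us yield, but it could not create a telonemid sequence.

Our cell also arrives with company, including free bodonids and prey in its food vacuoles. Universal primers could amplify those, and clean blanks would not tell us. However, bodonids are kinetoplastids, whose 18S is so distant from that of telonemids that it could not give a 97% match to Telonema across the amplicon. Prey clones would stand out immediately, and a substantial prey chimera would show as a sharply divergent stretch. Getting none in eight is reasonable, since prey may be grazed down and kinetoplastid genes often amplify or clone less readily. To be misled, we would need a second telonemid to dominate the DNA of a culture founded from one telonemid-looking cell, which is very unlikely.

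Could copying errors explain the distance from T. subtile? Over a nearly complete gene of roughly 1,800 bases, 3% is about 50 differences. Our clones differ by only a few, consistent with polymerase error or variation among gene copies, and the consensus removes most of that.

We can conclude that the isolate is a telonemid related to Telonema subtile, and that the sequence belongs to the cell we picked. It is probably a different species, although 18S identity alone sets no formal species or genus boundary. We would call it a Telonema-like telonemid for now, then use a tree including described and environmental telonemids, together with morphology, to settle its genus and whether it is undescribed.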